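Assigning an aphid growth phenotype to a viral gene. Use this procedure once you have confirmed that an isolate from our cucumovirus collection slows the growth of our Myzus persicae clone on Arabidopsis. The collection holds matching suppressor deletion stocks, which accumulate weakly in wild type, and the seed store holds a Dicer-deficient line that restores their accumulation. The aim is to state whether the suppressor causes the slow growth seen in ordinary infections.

Do not rely on weights from the Dicer-deficient line. Its mutations can shift the cause of poor growth between deterrence and toxicity, so similar weights neither validate the line nor show that the suppressor is inactive.

1. Set up mock, intact and deletion treatments in both genotypes, and measure titers. Intact virus in wild type is the reference, because that is the infection you want to explain.
2. Weigh at least 24 day-old nymphs per treatment, and again after five days. Calculate (ln final weight − ln initial weight)/days to identify the treatments that depress growth.
3. Move all groups to healthy wild-type plants and measure a second growth interval. Compare rates with transferred mocks from the same genotype, since a recovered aphid may still be small.
4. Take 12-hour electrical penetration graphs from about 15 separate adults per treatment. Compare phloem ingestion time with matching mocks, overall and by six-hour half, to catch late differences.
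5. Classify each growth reduction. Lower ingestion with recovery indicates deterrence, while normal or higher ingestion without recovery indicates toxicity. Leave other combinations open, because recovery alone does not prove deterrence.
6. Assay candidate deterrents, such as 4-methoxy-indol-3-yl-methylglucosinolate, and test whether resistance vanishes in plants unable to make them. This checks the classification independently.
7. Compare each mechanism with the reference. This is the decisive step. If the deletion virus reproduces it at restored titer, the suppressor is not a required trigger, although it may support accumulation. Record a different mechanism seen only with intact virus in the mutant as a latent activity.
8. Test plants expressing viral proteins singly and in pairs, including any overlapping protein that the deletion truncates. One protein can cancel another's effect.

This approach rests on one ecotype and one aphid clone, with toxicity inferred and no toxin identified. Effects vary among strains, so repeat it for each isolate. It does not measure transmission. If you need only net aphid performance, weighing is enough.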